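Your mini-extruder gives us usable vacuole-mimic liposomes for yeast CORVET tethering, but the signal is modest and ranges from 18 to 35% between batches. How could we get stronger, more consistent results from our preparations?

My best bet for the modest signal is too little PI3P. Vacuole-mimic recipes usually contain 1 to 2 mol%, but yeast CORVET needs nearer 10 to tether efficiently. The level may shift with your conditions, so compare your current mix with 5 and 10 mol% long-chain PI3P, replacing PC. Keep the full vacuole-mimic background with dilinoleoyl PC, PE, PS and PA, since palmitoyl-oleoyl versions or plain PC/PE can fail even with high PI3P.

The scatter could come from variable loading of active Vps21. To locate the problem, load two liposome batches side by side, in duplicate, and test them with one CORVET aliquot. Float a portion and compare Vps21 per unit lipid on a gel. Unequal Rab points to loading, while equal Rab with unequal tethering points to the vesicles. If the batches now agree, suspect day-to-day protein activity or handling.

For loading, incubate prenylated Vps21-GDI complex with liposomes, 0.5 mM fresh GTP and EDTA in excess of magnesium for 20 to 30 minutes at 30°C, then restore excess magnesium. Try Rab-to-lipid ratios of 1:2,000, 1:1,000 and 1:500. If delivery remains erratic, C-terminally His-tagged Vps21 on 3 to 5% nickel-chelating lipid is a useful fallback, provided you omit EDTA and CORVET has no His tag.

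The next suspect is the lipid preparation. Make one chloroform master mix, store aliquots under argon, and dry films under vacuum for at least an hour. Use a little methanol to keep the PI3P dissolved, so that each batch gets the same amount. Hydrate at 2 mM, freeze-thaw five times and extrude 21 times through a fresh membrane, collecting from the opposite syringe. Normalise batches by lipid fluorescence because recovery varies, check size by DLS if available, and use them within two or three days.

If you measure tethering by sedimentation, try 200 nm pores instead of 100 nm, as larger vesicles pellet more readily when clustered. Keep the g force, time and sampling depth fixed, and check that blanks stay low.

Finally, titrate CORVET from 25 to 200 nM using single-use aliquots, keeping final salt near 150 mM because carryover from the storage buffer can weaken tethering. Include a no-Rab control so you can tell stronger tethering from aggregation, and run your best batch alongside each new one. I would change lipid composition first, then loading, then vesicle size.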